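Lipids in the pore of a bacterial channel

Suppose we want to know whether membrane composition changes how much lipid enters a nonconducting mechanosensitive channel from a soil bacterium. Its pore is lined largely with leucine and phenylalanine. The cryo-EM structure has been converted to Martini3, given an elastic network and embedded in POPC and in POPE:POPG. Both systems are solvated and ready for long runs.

The natural first move is to run both systems and compare lipid counts. However, a hydrophobic pore that empties in atomistic simulations can stay wet in Martini3, possibly because the network prevents it from narrowing. That water can determine both how much lipid enters and whether composition matters.

Unless the pore is known to stay hydrated, build each membrane with both a wet and a dry pore. To dry it, delete the cavity water and apply V = ½k(R − r)² to water beads whose distance r from the cavity centre is below R, with zero potential elsewhere. Tune R and k until only the cavity stays empty. Restrain the backbone at about 1 kJ/mol/nm² in all four systems, and check that the pore stays aligned with the sphere.

Sample tens of microseconds per condition across independent replicas. Count water, headgroups, tails and distinct lipids, then report the composition difference separately for wet and dry pores. Drying may raise occupancy sharply and erase that difference. Support for this comes from a single channel, so check hydration against atomistic runs of your own protein.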